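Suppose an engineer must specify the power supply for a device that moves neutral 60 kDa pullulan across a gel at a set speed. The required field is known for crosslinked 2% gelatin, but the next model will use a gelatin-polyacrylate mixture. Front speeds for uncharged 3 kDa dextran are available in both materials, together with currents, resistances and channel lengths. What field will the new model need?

The dextran is far smaller than the pullulan, so consider how size enters the data. A front advances by drift and diffusion. Subtracting its speed over an equal field-free interval approximately isolates drift:

μ = (v_on − v_off)/E, with E = IR/L.

Write μ = m × h, where m is the fluid's mobility and h describes how a given tracer samples a given gel's pores. A ratio between gels retains both h factors. Within one gel, however, m cancels, leaving S = μ_large/μ_small = h_large/h_small. Hence

ratio_large = ratio_small × S_mixture/S_gelatin,

and equal cargo speed requires E_new = E_old/ratio_large.

Using the dextran ratio assumes equal S values. Yet S can be near 0.5 in gelatin this dilute and near 1.5 with polyacrylate, making the specified field about three times too strong.

Those values are tentative, and results vary between laboratories. Measure S yourself with 3, 10 and roughly 60 kDa neutral tracers, in the operating medium and at least three channels per gel. Drop the correction only if the S values agree within error.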